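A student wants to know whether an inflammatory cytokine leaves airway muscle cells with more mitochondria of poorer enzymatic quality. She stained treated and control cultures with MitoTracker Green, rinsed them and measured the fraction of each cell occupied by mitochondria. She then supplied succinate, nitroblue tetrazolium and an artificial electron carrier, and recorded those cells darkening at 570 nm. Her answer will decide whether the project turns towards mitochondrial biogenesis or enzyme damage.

Begin with what produces the signal. Succinate dehydrogenase supplies electrons that reduce tetrazolium to formazan. By the Beer–Lambert law, optical density is OD = εcL, where ε is 26,478 M⁻¹ cm⁻¹, c is formazan concentration and L is path length in centimetres. After subtracting the succinate-free slope, the rate is therefore v = (ΔOD/min)/(εL). For a mitochondrial volume fraction D, activity per mitochondrial volume is v/D.

However, v describes the enzyme after labelling. Write v = fV, where V is native capacity and f is the fraction remaining. Routine MitoTracker Green loading can push f below one, and neither rinsing nor bypassing the respiratory chain prevents this. A constant f leaves the trace perfectly straight.

The observed treated-to-control ratio thus equals the native ratio multiplied by f(treated)/f(control). Nothing guarantees that these cancel. Evidence for the inhibition is narrow, so she should estimate f in each condition by dividing the stained rate by that of unstained sister cultures.

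Before redirecting the project, she should repeat the paired measurements with matrix-targeted GFP, checking that f is near one. Both groups need that label, because GFP yields a larger D than MitoTracker.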